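Glance at a template-switching gel and you will overestimate how often reverse transcriptase has jumped to the template you offered it. The enzyme also jumps to spare copies of its starting template, and those products can be just as long. You have to sequence the band to apportion it.

You can mislabel nanodiscs just as easily. These little belted membranes may run smaller on a sizing column with two proteins inside than with one, probably because the second evicts lipid. In each case, more than one composition can explain an apparent size, and we pick the one we had in mind.

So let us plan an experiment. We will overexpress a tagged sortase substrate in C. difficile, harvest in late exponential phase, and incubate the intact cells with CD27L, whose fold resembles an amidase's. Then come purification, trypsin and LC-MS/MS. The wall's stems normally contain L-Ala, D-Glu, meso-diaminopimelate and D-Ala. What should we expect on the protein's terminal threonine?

Our band, or column peak, is now a mass, and again two things can produce it. Remove either alanine from that stem and the remainder adds 372.164 daltons. Expecting an amidase, you would keep the first alanine and announce a tripeptide.

You would most likely be wrong. No analogy could tell you this, but anchors from this preparation can lack L-Ala and start at D-Glu. We don't know whether CD27L or the cell's own enzymes are responsible. So expect mainly that mass, with alanine last, and include trimmed stems in your search. Then read the fragments. You want glutamate lost first, leaving y ions shifted by 243.122, and terminal alanine lost as 89.048. Until several ions agree, mark the order as provisional.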